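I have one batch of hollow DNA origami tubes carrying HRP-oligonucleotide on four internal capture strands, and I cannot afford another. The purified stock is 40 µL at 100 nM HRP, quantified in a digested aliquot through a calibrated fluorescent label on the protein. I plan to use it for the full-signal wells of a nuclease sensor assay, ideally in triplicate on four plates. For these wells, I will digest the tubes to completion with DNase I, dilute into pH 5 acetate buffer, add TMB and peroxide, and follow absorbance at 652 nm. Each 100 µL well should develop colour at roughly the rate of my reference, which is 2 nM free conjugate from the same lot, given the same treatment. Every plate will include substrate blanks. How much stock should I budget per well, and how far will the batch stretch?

Going from 100 nM to 2 nM is a fiftyfold dilution, or 2 µL per 100 µL well, provided that HRP from the tubes works as fast as the reference. An intact tube could change that rate by restricting substrate access or surrounding the enzyme with dense negative charge. But these wells are digested to completion before they see TMB, so there will be no cage left to help or hinder it.

Digestion should leave HRP carrying its linker and perhaps a short DNA stub. The reference comes from the same lot and gets the same DNase treatment, so it should end up as essentially the same molecule, with the same conjugation damage and buffer carryover. Empty capture strands don't alter the budget either, because I measured the protein label instead of assuming four enzymes per tube. Measuring it after digestion also removes the worry that neighbouring labels were quenching each other.

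The digested origami does remain in the well, and DNA can associate with positively charged oxidized TMB. How much is there? At four enzymes per tube, I have 0.5 nM tubes, and an ordinary scaffold plus staples comes to about 15,000 nucleotides. That makes roughly 7.5 µM nucleotide, somewhat more if loading is incomplete. It will be dispersed as short fragments, against TMB typically at hundreds of micromolar, so I doubt it will matter for a rough match in rate. Any colour formed without enzyme will show up in the substrate blanks.

I am therefore fairly confident that equal HRP concentrations will give about equal rates, and I see no basis for a correction factor. Triplicates on four plates make twelve wells, which use 24 µL. The whole 40 µL would supply twenty wells on paper, or about eighteen after pipetting losses.

I'll budget 2 µL per well and digest 6.6 µL for each plate's triplicate to allow for transfer. The four plates will take about 26 µL, leaving just enough for two more.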